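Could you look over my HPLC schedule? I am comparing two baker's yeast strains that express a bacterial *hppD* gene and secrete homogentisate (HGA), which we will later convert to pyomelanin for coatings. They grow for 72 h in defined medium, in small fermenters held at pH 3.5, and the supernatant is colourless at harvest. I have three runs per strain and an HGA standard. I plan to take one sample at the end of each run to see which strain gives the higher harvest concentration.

A hurried decision to sample earlier would give you the wrong quantity, because you need the concentration at harvest. Keep your 72 h sample.

Late samples mislead in cultures that are turning brown. There, free HGA can be nearly gone while the colour is still building, so it has to be caught at the first tint. Your fermenters stay at pH 3.5, where HGA oxidizes very slowly, and the colourless supernatant agrees with that. You have no sign of precursor draining into pigment and no browning onset to chase.

At harvest, remove the cells at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL, centrifuge again, and freeze at −20°C. Dilute threefold in 10 mM acetic acid, filter at 0.45 µm, and inject 20 µL onto a C18 column. Run 90% 10 mM acetic acid with 10% methanol at 1 mL/min, detecting at 290 nm.

Confirm the peak by spiking, quantify it against a standard curve, and correct for both dilutions. Then compare the strains with each fermenter run as one replicate.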